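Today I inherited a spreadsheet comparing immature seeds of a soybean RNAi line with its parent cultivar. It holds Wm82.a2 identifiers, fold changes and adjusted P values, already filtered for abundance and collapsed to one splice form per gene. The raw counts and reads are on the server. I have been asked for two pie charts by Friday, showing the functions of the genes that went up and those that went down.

Every slice depends on the list total, so I need to know what I am counting. This annotation treats dozens of ribosomal DNA pieces as genes. Uneven rRNA carryover could have pushed them all into one pie despite the filtering, perhaps filling a quarter of it. That estimate rests on little evidence, so I'll count ours.

I'll match the transcripts to nuclear and organellar rRNAs, starting around 90% identity over 100 bases. Then I'll record the matches separately for each direction, rerun normalization and testing without them, and only then calculate percentages.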